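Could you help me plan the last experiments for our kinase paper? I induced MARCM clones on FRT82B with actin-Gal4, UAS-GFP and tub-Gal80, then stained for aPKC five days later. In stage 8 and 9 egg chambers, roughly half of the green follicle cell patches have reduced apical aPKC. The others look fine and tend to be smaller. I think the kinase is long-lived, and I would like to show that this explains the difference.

The standard move would be to wait longer after induction and score green patches again, but that assumes they are all mutant. Once chambers reach stage 6, cells retaining Gal80 can express GFP, probably through excess actin-Gal4. Your small patches could be either leaks or late clones, so treat their genotypes as uncertain.

1. Rescore aPKC in chambers before stage 6.

2. Count green cells by stage in matched females without FLP, since the evidence for leakage is slim. Omitting heat shock is less decisive because spontaneous clones occur.

3. For stages 8 and 9, remake the clones against an FRT82B chromosome carrying ubiquitin-driven nuclear GFP.

4. Dissect gently with needles, saving pipetting until after fixation, with 1000 µl tips. Damage can remove both GFP and aPKC, imitating your phenotype exactly. Seek twin spots, distrust residual GFP or dim neighbouring nurse cells, and process clone-free controls identically.

5. Compare penetrance between marking systems, stage for stage. Pursue protein persistence if unaffected mutants remain. If they disappear, mislabelling is the likelier explanation.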